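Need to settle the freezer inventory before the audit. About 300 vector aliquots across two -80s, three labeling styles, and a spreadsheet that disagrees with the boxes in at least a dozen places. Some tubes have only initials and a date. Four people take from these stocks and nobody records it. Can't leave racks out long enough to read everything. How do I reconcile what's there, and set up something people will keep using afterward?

Treat the boxes as the truth and rebuild the spreadsheet from photographs, so that the reading happens at your desk. Save a dated copy of the old sheet, ask the auditor or safety officer which fields are required, and pause withdrawals for a day or two.

Number every shelf, rack and box, then move one box at a time into a deep tray of dry ice. Photograph it from above with its number and A1 corner visible, lifting tubes briefly to photograph side labels. With one person handling and another recording, 300 tubes should take about an afternoon. Leave everything in its current position, and let the freezer recover between racks.

Enter one row per tube, with a unique ID, location, construct, lot, date, owner, titer if known, and the original label verbatim. Compare that with the old sheet and mark each entry as matched, moved, missing or unidentified. Send photos of the initials-only tubes to their owners, or check notebooks for those dates. Anything unresolved after a week goes into a quarantine box, listed as unidentified, until the PI approves testing or disposal. Keep a dated list of corrections, since a documented discrepancy is much easier to defend than a guess. Tell your biosafety officer if regulated material is missing.

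Don't relabel all the old stock, because ordinary labels won't stick to frosted tubes and handling warms them. Box position and a cap dot made for frozen surfaces will do. Use one printed cryolabel format for everything new.

For daily use, hang a sheet and pen on each freezer with the tubes already listed, so that taking one means crossing it off and initialing. One named person updates the master weekly and checks one box monthly. A QR code linking to a shared sheet works if people prefer phones, but inventory software is probably overkill for four users. Just before the audit, check 20 random entries against the boxes, and 20 tubes against the sheet.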